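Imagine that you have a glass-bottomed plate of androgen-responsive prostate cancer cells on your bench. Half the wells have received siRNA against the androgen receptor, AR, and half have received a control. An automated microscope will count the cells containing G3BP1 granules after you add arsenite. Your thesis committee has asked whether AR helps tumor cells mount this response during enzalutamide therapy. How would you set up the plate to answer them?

A count of granule-positive cells reveals a helper only while assembly is still difficult. Push hard enough, or wait long enough, and cells get there without help. AR is such a helper. Above about 100 µM arsenite its contribution disappears, probably overridden by general stress, so the familiar 500 µM can tell you that AR does nothing.

What gives us a way in? Enzalutamide alone makes no granules, and neither does roughly 20 µM arsenite. Together they do, and that is where you test AR.

Begin with a pilot plate of control-siRNA cells. After 24 hours in 10 µM enzalutamide or vehicle, give them an hour of 0, 10, 20, 50 or 100 µM arsenite. Read up the series and stop at the first dose where drug-treated cells clearly respond and vehicle cells remain quiet. Why not use the half-maximal dose in vehicle? Because the drug has lowered the threshold, and you would overshoot.

Now pretreat both halves of your real plate, add that dose, and fix wells at 30, 60 and 75 minutes, adjusting for the pace of your controls. Compare knockdown with control under the combination. You should expect a gap at 30 and 60 that closes near 75. Tell your committee that this means delayed assembly, and that it does not make AR essential.

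They will ask about controls. Each agent alone must leave background counts, so lower the arsenite if it does not. A high dose should show that both groups can build granules. G3BP1, YTHDF3, YB-1 and CAPRIN1 levels should be unchanged by knockdown. Also remove AR protein with a degrader, checking that its mRNA survives. If assembly stays on schedule, the transcript is the likely contributor.

Finally, these settings come from just one cell line and one siRNA. Treat them as your starting point, and believe the delay once a second siRNA reproduces it.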